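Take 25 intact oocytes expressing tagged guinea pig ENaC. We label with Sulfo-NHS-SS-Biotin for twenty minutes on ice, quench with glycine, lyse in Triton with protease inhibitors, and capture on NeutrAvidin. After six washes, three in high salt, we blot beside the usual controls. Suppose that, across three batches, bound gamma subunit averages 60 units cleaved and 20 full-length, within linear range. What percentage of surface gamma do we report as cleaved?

We report 75% of surface gamma as cleaved. The total bound signal is 60 plus 20, or 80 units, and the cleaved form accounts for 60 of those. Both bands are within the linear range, and each detected molecule carries the same tag, so we need no correction for fragment length. Because the bands come from the same lane, differences in loading or overall recovery cancel.

We can treat the bound material as the surface pool because of how it was labelled and washed. Oocytes hold a good deal of ENaC internally, mostly full-length, so we might wonder whether some has reached the resin and lowered the apparent cleavage. For that to happen, the reagent would have to enter the cells or remain active at lysis, or unlabelled protein would have to survive the washes. However, the charged sulfonate keeps the reagent out of intact oocytes, ice essentially stops membrane traffic during the twenty minutes, and glycine consumes the leftover ester before we open the cells. Six washes, three in high salt, remove loosely adsorbed protein while the biotinylated protein stays bound. The usual controls, unlabelled oocytes and a blot for an intracellular protein, would make appreciable carryover or leakage visible.

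A trace of contamination would also make little difference. Even if a tenth of the full-length band came from inside the cells, the true value would be 60 out of 78, or about 77%, and our conclusion would be the same. We have no reason to adjust the figure.

We calculate the percentage separately for each of the three batches to show the variation, treating each batch as one replicate. From the averages given, surface gamma is 75% cleaved and 25% full-length, or three cleaved subunits for every uncleaved one.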